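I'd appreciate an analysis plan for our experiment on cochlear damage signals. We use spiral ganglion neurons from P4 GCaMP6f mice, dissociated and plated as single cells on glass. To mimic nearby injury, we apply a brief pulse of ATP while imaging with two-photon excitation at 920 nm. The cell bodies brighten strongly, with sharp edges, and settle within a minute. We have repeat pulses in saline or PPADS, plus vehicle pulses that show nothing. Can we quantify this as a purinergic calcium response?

Yes, you can. Brightening unrelated to the indicator is a concern when imaging cochlear epithelium, where ATP is thought to shrink supporting cells and change how the tissue handles light. Such experiments need matched indicator-negative tissue, because duration and PPADS cannot distinguish the signals. Your neurons sit singly on glass with no epithelium around them, so proceed normally.

1. Draw a region around each soma and subtract a nearby cell-free background.

2. Use the 30 seconds preceding each pulse as F₀, and express the trace as (F − F₀)/F₀.

3. Count a neuron as responsive if it climbs three standard deviations above baseline and comes back down.

4. Divide each neuron's second peak by its first. Compare this ratio between PPADS and saline repeats, which accounts for receptor desensitisation and rundown.

5. Summarise by independent culture, and show the vehicle traces alongside.

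If the ratio is consistently lower with the blocker, report an ATP-evoked calcium rise that is reduced by PPADS.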